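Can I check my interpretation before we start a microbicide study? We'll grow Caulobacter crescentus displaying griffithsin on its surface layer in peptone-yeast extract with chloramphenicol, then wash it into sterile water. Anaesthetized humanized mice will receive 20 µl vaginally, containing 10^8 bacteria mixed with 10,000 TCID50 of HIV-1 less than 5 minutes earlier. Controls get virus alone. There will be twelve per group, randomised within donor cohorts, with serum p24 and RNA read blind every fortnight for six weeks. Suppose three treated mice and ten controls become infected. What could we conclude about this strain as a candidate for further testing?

I'll start with what p24 and RNA respond to: virus replicating in the human graft. Bacteria given once vaginally shouldn't disturb serum assays weeks later, and leftover inoculum won't sustain a signal, so repeated negatives should reflect prevented systemic infection.

What would I see if the griffithsin did nothing? Probably infection near the control rate, although the carrier could trap virus or irritate the mucosa. Irritation would more likely favour infection and hide protection. Trapping would have to remove most of the infectious dose within minutes, which seems unlikely without a specific binder. Even then, the strain would be protecting, and the strain is the candidate.

I also wonder about the water, but brief hypotonic exposure is unlikely to inactivate that much HIV. I'd simply give control virus in the same vehicle and volume.

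So I'd conclude that the strain merits further testing. Infection of 3/12 versus 10/12 is a 70% relative reduction (Fisher's exact p roughly 0.01), though its size is imprecise. That shows protection when bacteria and virus are premixed. Next I'd dose before challenge to test practical protection, and include bacteria lacking griffithsin before crediting the protein itself.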